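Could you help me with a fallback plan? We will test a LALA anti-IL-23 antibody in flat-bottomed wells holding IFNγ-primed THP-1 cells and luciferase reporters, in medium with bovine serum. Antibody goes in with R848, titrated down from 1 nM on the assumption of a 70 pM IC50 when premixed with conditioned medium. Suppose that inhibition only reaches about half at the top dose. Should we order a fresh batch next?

Before ordering, look at how the antibody's job changes between your assays. In one, it meets a fixed supply of its target ahead of the responding cells. In the other, the target is being made beside them. A blocker that loses its head start, and must catch fresh, locally concentrated molecules for hours, probably needs a higher dose, unless something holds it at the source.

Your source is the THP-1 cells. They can hold ordinary IgG1 on the Fc receptor CD64, but LALA removes that attachment. A perfectly good batch could therefore give half inhibition near 1 nM, and you would discard it only to see its replacement do the same.

In this co-culture, expect a silenced antibody's IC50 to rise roughly tenfold, while wild-type IgG1 stays near its premixed value. Anchoring appears to recover the lost potency without adding more. The evidence is narrow, so allow for 5 to 20 times baseline, or 350 to 1,400 pM.

Your next experiment should use the same batch in twelve threefold dilutions from 100 nM, both in co-culture and premixed with conditioned medium. Include the wild-type version if you can get it. Fit four-parameter curves and confirm both plateaus. If the premixed IC50 is still near 70 pM, keep the batch, and report the co-culture value as a shift from that baseline.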